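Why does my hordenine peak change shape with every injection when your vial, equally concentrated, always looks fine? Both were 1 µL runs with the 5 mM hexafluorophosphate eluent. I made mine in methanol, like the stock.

The methanol in your vial, combined with the low salt, is the most likely reason, assuming mine was made up in water or eluent. Protonated hordenine is retained with the help of hexafluorophosphate adsorbed on the column, and at only 5 mM, even 1 µL of methanol can distort the peak differently each time. The plug may disturb that equilibrium locally, though the mechanism is unsettled. Since the other vial runs well, the column and eluent preparation are probably fine.

You can keep the methanol stock and just change how you make the working solution:

- If the stock is concentrated enough, dilute it with eluent to about 1% methanol or less, such as 10 µL made up to 1 mL.
- If it is too weak for that, add a little formic acid to an aliquot, evaporate gently under nitrogen and redissolve in eluent.
- For regular use, consider a stock in 0.1% aqueous formic acid, kept cold and dark.

Inject the new solution about six times at 1 µL alongside your old one. Matching, sharp peaks would confirm it. If it still varies, put some of the good solution in your type of vial, filled to the same level, to check for a vial or sampling problem, then try fresh stock.

Give any methanolic extracts the same treatment, or the problem will likely return with your real samples. If they must stay in methanol, try about 20 mM hexafluorophosphate, with more organic solvent to offset the longer retention, or keep 5 mM and inject 0.5 µL. Check either change with repeat injections.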